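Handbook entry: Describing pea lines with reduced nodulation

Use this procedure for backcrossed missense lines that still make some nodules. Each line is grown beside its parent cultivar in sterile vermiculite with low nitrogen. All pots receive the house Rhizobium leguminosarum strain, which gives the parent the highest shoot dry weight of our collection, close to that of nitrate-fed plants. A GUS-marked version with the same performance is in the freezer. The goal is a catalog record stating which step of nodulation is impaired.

A nodulation time course reflects the plant and its bacterium together. When the bacterium suits the host poorly, a partly functional allele can appear to stall earlier than it would with a good partner, even while the parent looks normal. Compatibility is judged by wild-type shoot weight under low nitrogen, and the house strain already leads on that measure. There is no poor partner to replace, so follow the ordinary comparison with the parent.

1. Inoculate the line and its parent on the same day with the same suspension, and intersperse the pots. This keeps dose and bench position from passing for genetic effects.

2. Stain roots given the marked version at roughly day 3, and score curling and infection threads. Counting bumps alone would overlook faulty infection.

3. Harvest at roughly days 4, 10 and 18, shifting the dates to suit the parent's development. Keep separate tallies of primordia, white nodules and pink nodules, because a total cannot distinguish slow initiation from failed maturation.

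4. Assay acetylene reduction around week three, in nanomoles of ethylene per milligram of nodule per hour. Enter the share of pink nodules beside it, because a small minority may work well while the rest stay white.

5. Cut sections of pink nodules around week four. Color does not guarantee normal anatomy, so inspect symbiosome arrangement, starch and the abundance of uninfected cells.

6. Dry and weigh shoots around week eight. This shows what the defect costs the plant over time.

7. Record the first step at which the line departs from its parent, followed by any later abnormalities. Include the strain and growth conditions, since these define what the record covers. A reproducible lag in primordia can be entered directly as delayed primordium formation with the house strain.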